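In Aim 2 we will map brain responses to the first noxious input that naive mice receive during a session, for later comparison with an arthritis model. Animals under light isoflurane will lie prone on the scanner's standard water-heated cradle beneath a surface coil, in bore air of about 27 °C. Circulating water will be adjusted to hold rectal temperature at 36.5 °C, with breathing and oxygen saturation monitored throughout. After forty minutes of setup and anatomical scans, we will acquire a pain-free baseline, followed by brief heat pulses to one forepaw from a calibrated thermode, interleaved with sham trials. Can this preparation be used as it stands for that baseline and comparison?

The aim depends on the thermode delivering the first noxious input of the session, so I need to consider everything that touches the mouse beforehand. Isoflurane alters both nociception and blood flow responses, but light anesthesia is workable if matched between groups. Breathing and saturation are monitored, and sham trials cover the incidental effects of stimulus delivery.

That leaves the cradle. Rectal temperature reports the core, while nociceptors respond to the skin. An anesthetized mouse loses heat quickly into 27 °C air, and with a surface coil above it, most replacement heat must enter through a small contact area underneath. The water may therefore have to run well above body temperature, and nothing in the plan caps it. Heat nociceptors begin responding at around 42 to 43 °C, and prolonged contact near that range can sensitize skin. A prone mouse has its belly and possibly its bare paws on that surface for forty minutes, unable to move away.

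Would anything flag this? A rectal reading of 36.5 °C would look perfect, and breathing might change little. Continuous heat would be present in baseline, sham and stimulus periods alike, so subtraction would hide it while it altered the forepaw response through sensitization or descending inhibition. Nor would it necessarily cancel in the later comparison, because inflamed tissue often has a lower heat threshold. The same cradle could be innocuous for controls and noxious for arthritic mice.

I can't tell whether this cradle gets that hot, since tubing losses and padding matter, but the risk is credible enough that I would not yet call the baseline pain-free. I would measure the temperature at the skin contact points throughout a pilot session, including warm-up. If it stays below about 38 to 39 °C, the preparation can stand. Otherwise, I would cap it there and supply the remaining heat with warmed bore air.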